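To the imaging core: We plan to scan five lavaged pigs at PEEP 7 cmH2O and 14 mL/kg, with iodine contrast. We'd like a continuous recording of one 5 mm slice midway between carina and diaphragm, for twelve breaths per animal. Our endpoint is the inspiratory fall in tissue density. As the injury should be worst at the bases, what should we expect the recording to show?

Reply: Expect a fall, though possibly a smaller one than the tissue undergoes. You'll be comparing two averages whose contributors aren't guaranteed to match, and an average leans towards whichever contributors become more numerous. In fly wings, slow-growing cells occupy more area in females, for reasons nobody knows, so an extra helping of females can look like a successful treatment.

Your inspiratory frames get an extra helping of cranial lung, because the tissue moves caudally and our plane doesn't. With basal injury you might expect that lung to be airier, exaggerating the fall. But only the nearest few millimetres count, and there pig lung can grow denser towards the hila, at around 3 HU/mm. Motion then hides roughly 5–15 HU, and you would underrate the tissue's inflation.

Experience differs between labs, so let us check yours. Book three simultaneous adjacent slices during ventilation, since breath holds may alter the gradient, plus expiratory and inspiratory volume scans for registration. We'll subtract the cranial gradient multiplied by the caudal displacement from your inspiration-minus-expiration change, giving an estimate that is not yet directly validated. If you keep the single slice, describe the fall as a fixed-plane measurement that is probably conservative.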